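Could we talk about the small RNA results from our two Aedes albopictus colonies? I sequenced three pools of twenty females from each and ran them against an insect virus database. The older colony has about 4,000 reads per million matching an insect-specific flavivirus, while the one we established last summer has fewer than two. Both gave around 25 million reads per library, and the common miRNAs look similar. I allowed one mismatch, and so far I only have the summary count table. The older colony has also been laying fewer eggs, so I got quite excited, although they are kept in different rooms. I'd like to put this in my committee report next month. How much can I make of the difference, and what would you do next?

You can report a large difference in flavivirus-matching small RNAs, provided it holds across all three pools, but you can't yet claim infection or an effect on egg laying. Similar depth and miRNA profiles make a library failure unlikely.

My best bet is a persistent infection in the older colony. The main alternative is that albopictus carries many integrated flavivirus fragments, which produce piRNAs and vary between populations. The newer colony could also carry a divergent strain that your one-mismatch limit misses.

Your existing reads should largely separate these, so get the alignments and plot length, strand and genome coverage for each pool. A sharp 21 nt peak from both strands across most of the genome indicates replicating virus. Mostly antisense reads of 25 to 30 nt, starting with U and confined to a few patches, suggest integrated fragments. You may see both, so plot the size classes separately. Then remap with two or three mismatches, and assemble the reads for a BLASTx search to catch divergent viruses.

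I'd confirm by RT-qPCR on 20 to 30 individual females per colony, which also gives you prevalence. Use DNase-treated RNA with no-RT controls, and test genomic DNA alongside. A DNA band alone won't prove integration, because active infections also generate viral DNA. Until it's tested, list the newer colony's infection status as undetermined, since small RNAs mainly show what the silencing pathways process. They can miss a persistent virus in cultured mosquito cells, though that may not apply to a flavivirus in whole females.

For fecundity, room conditions, inbreeding and genetic background are all confounded with the virus. Rear both colonies in one room at the same larval density, give them the same blood source, and count eggs from about 30 individual females each. Measure wings to account for body size, then test those females for virus. Comparing load with egg number within the older colony is especially useful, though causation would need experimental infection.

For next month, prioritise the plots and write: "Flavivirus-matching small RNAs were abundant in the older colony (about 4,000 versus fewer than 2 reads per million). Their origin and any relationship to fecundity are under investigation."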